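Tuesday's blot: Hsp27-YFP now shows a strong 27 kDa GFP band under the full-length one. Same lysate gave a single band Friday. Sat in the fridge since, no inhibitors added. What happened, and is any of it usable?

Most likely proteases clipped the fusion during four days in the fridge. YFP is about 27 kDa and resists digestion, so cutting near the linker leaves a stable band. Friday's clean blot says your construct and cells are fine.

Friday's result stands, and anything boiled in sample buffer or frozen that day should be usable. The fridge lysate will do as an antibody control, but I wouldn't trust it for quantification, phosphorylation, pulldowns or oligomer sizing. To confirm, run it beside a Friday aliquot if you have one. Reprobing for Hsp27 is less helpful, since endogenous Hsp27 runs at about the same position.

Make fresh lysate on ice with protease inhibitors (plus phosphatase inhibitors if relevant), boil some in sample buffer straight away, and freeze the rest in single-use aliquots at -80°C.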